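Dear student,

A spectroscopist would naturally assume that when voltage changes a liquid crystal's Raman signal more at one depth, the molecules there have turned further. But voltage also changes the refractive index, distorting the microscope's focus by different amounts at different depths. Much of the contrast can be optical.

Cell biologists face something similar when they use an acid-sensitive reporter to count fat droplets reaching lysosomes, the cell's digestive compartments. Forcing delivery can weaken the acidity, so arrivals are probably undercounted. The mechanisms differ, but each intervention disturbs the means of observation. Now consider your plan.

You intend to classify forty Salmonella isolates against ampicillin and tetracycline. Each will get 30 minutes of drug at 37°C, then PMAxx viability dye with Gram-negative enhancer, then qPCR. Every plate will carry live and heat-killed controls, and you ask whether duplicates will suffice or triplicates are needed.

Your readout depends on dye crossing an envelope that your treatment may alter without killing the cell. Errors of that kind repeat faithfully in every replicate. The antibiotic corresponds to the voltage or forced delivery, and permeability to the focus or acidity. If survivors admit dye, their DNA won't amplify, and you will overlook resistance.

In E. coli, on limited evidence, enhancer after ampicillin can reduce resistant cells to the heat-killed signal. Drug-free cells tolerate it, so your controls would pass. With tetracycline, however, enhancer is needed to reveal susceptibility. For Salmonella these are only suspicions, so put your first replicates into a pilot.

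Test known resistant and susceptible Salmonella, with and without each drug, using no dye, 25 µM PMAxx, and PMAxx plus 1× enhancer. Choose for each drug the condition where exposed resistant cells resemble live controls and susceptible cells show a larger dye-induced Ct delay. Let the scatter under that condition decide your replication, include both exposed strains on every plate, and check calls by broth microdilution.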